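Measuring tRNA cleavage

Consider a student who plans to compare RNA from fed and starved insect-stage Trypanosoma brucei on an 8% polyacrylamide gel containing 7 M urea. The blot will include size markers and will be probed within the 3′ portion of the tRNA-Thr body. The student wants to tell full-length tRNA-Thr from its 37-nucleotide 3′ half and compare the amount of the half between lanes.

Cleavage in the anticodon loop produces a fragment about half as long as its parent, and this probe detects both. Position becomes unreliable when forms differ by only a few nucleotides: in these starved cells, tRNA-Thr lacking CCA runs just above the intact form, so that pair calls for a check of the 3′ ends. The student's species, however, differ by dozens of nucleotides, and the half runs well below either tRNA-sized form. The student should identify the half by its position against the markers and compare its signal after correcting for loading.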